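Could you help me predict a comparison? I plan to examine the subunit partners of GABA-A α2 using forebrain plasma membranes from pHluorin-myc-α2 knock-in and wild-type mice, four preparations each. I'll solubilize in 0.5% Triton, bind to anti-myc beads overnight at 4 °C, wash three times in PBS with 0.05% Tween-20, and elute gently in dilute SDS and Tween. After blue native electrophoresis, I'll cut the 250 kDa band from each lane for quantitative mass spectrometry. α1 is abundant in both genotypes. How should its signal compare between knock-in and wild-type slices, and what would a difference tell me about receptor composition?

Let's start with what the beads can hold. Only the knock-in has a myc tag, so α1 needs a connection to tagged α2 to be captured specifically. In wild type, even abundant α1 has only nonspecific sticking to rely on. Our washes are mild, so we may see some, but that background should be similar in both genotypes.

Now suppose we capture a tagged receptor with a separate α1 receptor attached. Could that imitate a mixed pentamer? One pentamer contains roughly 250 to 300 kDa of protein, so an intact pair would run well above our slice. The neighbour would have to stay attached through Triton, overnight binding and three washes, then detach during elution or electrophoresis. Dilute SDS could cause some of that, but scaffolded clusters tend to be poorly soluble in Triton, and freely solubilized receptors have little reason to remain paired. Meanwhile, a typical receptor has two α positions, and mixed α1/α2 receptors are established. Released neighbours are therefore an unlikely explanation for most of a strong enrichment.

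We should expect α1 to be clearly higher in the knock-in slices, alongside α2, β and γ2, with little or none in wild type. That supports some α2 receptors containing α1 within the same pentamer. It would not mean that the knock-in makes more α1, and the enrichment ratio would not give the fraction of mixed receptors, because its denominator is bead background.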